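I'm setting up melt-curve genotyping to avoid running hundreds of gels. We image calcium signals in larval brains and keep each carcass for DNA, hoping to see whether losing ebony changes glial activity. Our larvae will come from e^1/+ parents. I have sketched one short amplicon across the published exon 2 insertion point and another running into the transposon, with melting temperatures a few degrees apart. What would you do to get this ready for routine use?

A melt peak only tells you that a product formed, so your scheme requires the cross-site product to vanish in homozygous mutants. With e^1, that is doubtful: the published insertion site can amplify at wild-type size. Your mutants would then resemble wild type, or heterozygotes if the junction also amplified. Labs have had mixed outcomes, so begin with dark homozygous adults and inspect their products on a gel. If the normal-sized product appears, discard this design.

Unless you need e^1 specifically, use e^11. Its deletion of roughly 500 bp shows up in ordinary PCR, and Ebony protein is undetectable. Its mRNA can actually be higher, so verify the stock by western blot if necessary.

Find the breakpoints by overlapping PCR and sequencing. Design one short amplicon within the deleted region and another bridging the deletion, with distinct melting temperatures. Confirm that known heterozygous carcasses give both peaks and each homozygote gives only its own. Finally, outcross for about six generations and confirm any glial phenotype by RNAi, since changing alleles can change the biology.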